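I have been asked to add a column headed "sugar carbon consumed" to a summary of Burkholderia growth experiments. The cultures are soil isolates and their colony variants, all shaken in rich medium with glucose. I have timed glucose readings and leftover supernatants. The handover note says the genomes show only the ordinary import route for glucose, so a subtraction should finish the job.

I cannot fill that column yet. An annotation without glucose dehydrogenase does not rule out oxidation, and roughly a third to nine-tenths of the glucose could be waiting outside as gluconate, depending on the variant. The evidence for that range is narrow, so I must measure it here.

For each supernatant and the uninoculated medium, I need S, the mM sum of glucose, gluconate and any 2-ketogluconate. Then I can enter 6 × [S(0) − S(t)] mmol/L, which counts gluconate carbon only when the cells later remove it.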